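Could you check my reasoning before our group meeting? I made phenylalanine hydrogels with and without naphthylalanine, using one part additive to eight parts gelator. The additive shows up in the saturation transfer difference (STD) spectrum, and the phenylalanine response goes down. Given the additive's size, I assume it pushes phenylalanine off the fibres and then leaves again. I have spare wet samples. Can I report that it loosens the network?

Not yet, because it could be reinforcing it. Your argument assumes a limited supply of sites, whereas fibres can grow to accommodate both molecules. Neither size nor exchange prevents that. Slower release and a larger dissolved pool can both reduce phenylalanine STD.

Start with gels containing equal total phenylalanine. When their signals settle, integrate fully relaxed proton spectra against a coaxial standard and calculate the solid fraction as 1 − visible/total concentration.

Next, run carbon-13 cross-polarisation magic angle spinning on your spares to detect rigid additive. Keep them wet, or solutes will precipitate. Broad naphthylalanine peaks alongside its STD support co-assembly. Sharp peaks matching the pure compound call for powder diffraction to check for separate crystals.

If it co-assembles and more phenylalanine is solid, a stiffer gel is plausible. Weak additive STD without rigid peaks suggests surface contact, which may change little. More dissolved phenylalanine would favour your softening prediction.

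Aromatic additives need not stiffen gels, and the evidence is limited, so measure the storage modulus before reporting a direction.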